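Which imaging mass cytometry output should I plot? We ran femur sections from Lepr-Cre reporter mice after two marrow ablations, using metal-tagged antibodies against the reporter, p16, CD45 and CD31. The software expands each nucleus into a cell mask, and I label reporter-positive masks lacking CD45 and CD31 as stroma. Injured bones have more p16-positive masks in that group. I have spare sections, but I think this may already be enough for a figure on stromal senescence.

Add perilipin and LepR antibodies and run the spares first. Repeated ablation drives stroma into adipocytes, which retain the reporter and pass your gate. They probably hold most of your p16, and an expanded nuclear mask cannot distinguish them from their neighbors.

Separate adipocytes from perilipin-negative, LepR-positive stroma, checking nuclear ownership with confocal stacks on adjacent sections. For each mouse, plot each type's density, its percentage positive, and its share of all positive reporter cells. Your proposed figure needs, at minimum, a higher percentage within stroma than controls show.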